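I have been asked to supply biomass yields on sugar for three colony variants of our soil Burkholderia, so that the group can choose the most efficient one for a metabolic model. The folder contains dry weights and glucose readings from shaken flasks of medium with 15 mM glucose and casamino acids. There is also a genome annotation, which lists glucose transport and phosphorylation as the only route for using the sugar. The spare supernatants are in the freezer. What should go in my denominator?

I need carbon consumed, which glucose loss only bounds from above. Even without an annotated glucose dehydrogenase, Burkholderia can leave a third to nine tenths of its glucose outside as gluconate, depending on the variant, and use it later. Glucose could vanish with most of its carbon untouched, scrambling my yield ranking. That range rests on little evidence, so I cannot use it as a correction. I'll assay both compounds in the supernatants and starting medium, add any 2-ketogluconate, and divide biomass gained by six times the fall in that molar sum, noting that amino acids also contribute biomass.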